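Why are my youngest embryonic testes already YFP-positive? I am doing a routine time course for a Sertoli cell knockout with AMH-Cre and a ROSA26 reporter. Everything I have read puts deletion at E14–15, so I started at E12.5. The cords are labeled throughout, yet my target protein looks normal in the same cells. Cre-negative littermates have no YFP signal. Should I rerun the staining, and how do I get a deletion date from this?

Your staining may well be right. The Plekha5 AMH-Cre line can activate a ROSA26 reporter in essentially every Sertoli cell by E12.5. The familiar E14–15 figure tells you that deletion has occurred by that age, without establishing its start. Existing RNA and protein also survive excision, so the target may vanish about a day after you see labeling.

For now, you can say "reporter recombination occurred by E12.5." To document onset, add E11.5, sexing by PCR because there are no cords yet. To date protein loss, add E13.5, then E14.5 if it persists.

In each embryo, divide labeled Sertoli cells by total Sertoli cells, and protein-negative labeled cells by total labeled cells. Use GATA4 or WT1 plus cord position for identification, and skip the PAX8-positive rete. Report the stages bracketing each change. Confirm excision of the target itself by PCR on sorted fetal YFP-positive cells.

Experience varies between labs, and protein stability affects the lag, so test both in your cross. Don't assume E11.5 will be negative until you have looked.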